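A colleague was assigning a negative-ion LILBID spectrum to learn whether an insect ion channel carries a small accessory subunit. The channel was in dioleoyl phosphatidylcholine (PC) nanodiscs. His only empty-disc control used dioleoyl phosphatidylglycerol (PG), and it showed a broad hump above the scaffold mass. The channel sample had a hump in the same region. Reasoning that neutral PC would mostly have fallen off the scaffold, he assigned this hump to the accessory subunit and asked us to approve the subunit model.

The model is not yet supported, because the hump could be scaffold carrying PC. With dioleoyl chains, PC stays attached about as well as anionic PG or phosphatidylserine, so his control actually predicts a signal there. He should run empty dioleoyl PC discs with the same scaffold and laser energy, then overlay the spectra. To help uncover that region, he can try dimyristoyl PG, which retains roughly half as much, and a smaller scaffold if the channel fits and stays active. Short-chain PC would barely help. Any subunit assignment needs signal that the matched blank cannot explain.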